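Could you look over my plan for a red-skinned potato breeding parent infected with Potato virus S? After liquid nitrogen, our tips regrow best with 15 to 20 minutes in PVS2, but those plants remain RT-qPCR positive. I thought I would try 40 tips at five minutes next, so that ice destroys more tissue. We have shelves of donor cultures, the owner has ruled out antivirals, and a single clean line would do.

A five-minute run would probably give you fewer plants, all still infected, and persuade you that freezing cannot clean this parent. Go the other way, extending PVS2 until only about 3–5% of frozen tips regrow. Stopping at an hour or so, with perhaps half regrowing, is unlikely to help. Keep the liquid nitrogen too, because prolonged PVS2 alone leaves the virus behind. The combined stresses may kill infected cells beside the meristem, but that explanation has not been established.

1. Cut apical tips 1 mm long. Give them 24 hours in 0.3 M sucrose, followed by 16 hours in 0.7 M.
2. Center a pilot on 135 minutes in PVS2 at 22°C, with groups at 120 and 150. Time them carefully, as a quarter of an hour can wipe out most regrowth.
3. Put the tips on foil and into liquid nitrogen for one hour. Transfer them to 1.2 M sucrose prewarmed to 40°C and let them stand at room temperature for 20 minutes.
4. After a night on 0.6 M sucrose, plate them on recovery medium and keep them dark for a week.
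5. Select the exposure that leaves a few percent forming real shoots. Survival can be ten times higher than regrowth, so do not score green tissue.
6. Run the main batch at that exposure. For a 95% chance of a clean line you need ln(0.05)/ln(1−y) tips, where y is the regrowth fraction multiplied by the clean fraction. A rough planning value of one in 60 calls for about 180, and I would cut 250.
7. Screen each plant by RT-qPCR after three months, then check the negatives again after three months in your greenhouse.

Expect only a handful of shoots, some still infected. These settings have limited support, so let your pilot and assays decide whether they suit your parent.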